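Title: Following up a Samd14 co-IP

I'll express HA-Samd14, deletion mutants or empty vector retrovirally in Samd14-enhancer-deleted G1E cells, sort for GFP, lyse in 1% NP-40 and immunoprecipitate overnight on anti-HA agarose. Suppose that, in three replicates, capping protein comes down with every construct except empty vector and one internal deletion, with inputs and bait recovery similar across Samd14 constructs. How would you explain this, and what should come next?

Two comparisons carry this result. Empty vector controls for the resin, transduction and sorting, but it also lacks Samd14's effects on the cells and puts no bait on the beads. The internal deletion is the closer comparison, because it shares the tag, expression system and handling, and gives similar input and bait recovery. Nonspecific binding to the resin should therefore cancel and cannot readily explain the selective loss.

Tagging or retroviral expression could encourage an association that native Samd14 rarely makes. However, the negative mutant has the same tag at a similar level, so neither is sufficient. An artefact would have to depend on that particular segment while surviving all the other deletions. This is less likely than a real binding determinant, although an endogenous co-IP would establish whether the association occurs at native levels.

What may not cancel is the deletion's effect on folding or location, since equal recovery only demonstrates soluble protein with an accessible tag. Tolerance of the other deletions and normal abundance argue against gross misfolding, while overnight mixing in detergent makes simple separation within the cell a weaker explanation. A local structural change remains possible, and the association could still run through another protein, such as actin.

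The likeliest explanation is that Samd14 associates specifically with capping protein and that the deleted segment is required, probably because it contains the binding site. The next step is to inspect it for a conserved capping-protein-interaction motif, make point substitutions and test whether the segment alone is sufficient. Binding with purified capping protein heterodimer would establish directness, and an endogenous co-IP from parental G1E cells would confirm the native association. Comparing wild-type and binding-defective Samd14 for rescue of the enhancer-deleted cells would then test its function.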